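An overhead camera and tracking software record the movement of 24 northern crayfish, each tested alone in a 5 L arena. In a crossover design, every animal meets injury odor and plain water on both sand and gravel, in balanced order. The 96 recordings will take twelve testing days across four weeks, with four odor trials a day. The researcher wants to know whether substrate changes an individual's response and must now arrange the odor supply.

**1. How many donors does this design require?**

Three are enough. Killing one per day seems safest, but it takes twelve, and each subject would smell different donors on sand and gravel. That adds variation to the very comparison a crossover is meant to sharpen. Rinse from cut surfaces still alarms northern crayfish after roughly a month at −20°C, so a single mixture can serve all four weeks.

**2. How is the supply made and dosed?**

In one sitting, chill three donors of mixed sex for ten minutes and kill them with a midline split, using no chemical anesthetic. Cut through both claw palms and three abdominal joints. Wash each exposed face with 10 mL of water, for 100 mL per donor. Filter the washings, combine them and freeze them without delay in 5 mL vials, including spares.

Bring one thawed vial to 50 mL daily, discarding any left after about 3.5 hours. The dose is 20 mL per 10 L, so these arenas get 10 mL, passed within about 5 cm of the crayfish. Exposure equals working concentration times dose volume divided by arena volume: 1 donor/L × 0.010 L ÷ 5 L = 0.002 donors/L. This leaves a margin, because a working solution ten times weaker is still effective.

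**3. How can the recordings show that the stored cue works?**

Track five minutes before and five minutes after dosing, supplying food odor ahead of both so that there is activity to suppress. Exclude trials with under 30 seconds of baseline movement, then compute (after − before)/before from time moving. Cue scores should fall below water scores.

Findings on freezing are inconsistent across laboratories, so verify this at the outset and in every week. A steady response shows that the dose remains adequate, although saturation could mask partial decay. Storage beyond about a month and refreezing remain untested.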